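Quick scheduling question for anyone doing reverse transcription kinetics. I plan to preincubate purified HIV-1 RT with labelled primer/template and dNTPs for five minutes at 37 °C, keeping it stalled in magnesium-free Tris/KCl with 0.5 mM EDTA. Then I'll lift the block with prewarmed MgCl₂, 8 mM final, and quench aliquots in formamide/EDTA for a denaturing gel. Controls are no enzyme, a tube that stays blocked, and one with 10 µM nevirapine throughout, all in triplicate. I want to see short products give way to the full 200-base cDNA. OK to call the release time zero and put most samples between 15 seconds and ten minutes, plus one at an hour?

Adding 8 mM MgCl₂ to 0.5 mM EDTA leaves about 7.5 mM magnesium before nucleotide binding. Total and free magnesium differ because dNTPs also chelate it, but ordinary nucleotide concentrations leave several millimolar available. These equilibria settle much faster than the first 15-second sample, and prewarming avoids a temperature lag.

A common time zero also requires that primers have not advanced during preincubation. Both the polymerase and RNase H activities need divalent metal, and EDTA sequesters traces carried in with the reagents. The tube that stays blocked would reveal any leakage, while the no-enzyme control shows the starting substrate and any enzyme-independent degradation. Five minutes at 37 °C is a mild treatment for RT in the presence of primer/template.

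The enzyme molecules will not all be in the same state at release. Some will be productively bound, whereas others must bind or reorient, and pausing and dissociation will spread them further along the template. That would matter if a single band's appearance were interpreted as the rate of the chemical step. Here the aim is to watch short products give way to full-length cDNA, and this spread is part of the progression being observed. All complexes still become able to react at the same moment.

Synthesis likewise varies with position on the template. At net rates of roughly one to a few nucleotides per second, including pauses, 200 bases would take about one to several minutes. Samples from 15 seconds to ten minutes should therefore bracket the transition, and the one-hour point covers slower completion or persistent stalls. Formamide with excess EDTA stops extension in each aliquot. Nevirapine may permit some short products, but it serves as an inhibition control and does not define the starting time.

Magnesium addition is a sound time zero, and the proposed sampling schedule can be run unchanged.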